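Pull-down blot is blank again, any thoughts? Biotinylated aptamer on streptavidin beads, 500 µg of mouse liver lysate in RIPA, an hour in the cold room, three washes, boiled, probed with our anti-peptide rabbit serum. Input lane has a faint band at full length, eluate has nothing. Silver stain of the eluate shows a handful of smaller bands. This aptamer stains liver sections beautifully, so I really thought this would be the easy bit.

My first suspect is the RIPA. Its SDS and deoxycholate can disrupt binding, and any EDTA removes magnesium the aptamer may need. Lyse in your staining buffer with 0.5% NP-40 and EDTA-free protease inhibitors. With such a faint input, use 2 mg of lysate and about 200 pmol of refolded aptamer, adding 0.1 mg/ml salmon sperm DNA to reduce background and divert liver nucleases.

Next is proteolysis, since those smaller bands could be captured fragments lacking your serum's peptide epitope. They could equally be background, including streptavidin at about 14 kDa, so run scrambled-aptamer and beads-only controls and send any aptamer-specific bands for mass spectrometry.

The quickest way to separate these is to blot equal fractions of fresh input, lysate held cold for the hour, flow-through and washes. Target remaining in the flow-through means failed capture, target in the washes calls for gentler washing, and loss from the held lysate means degradation. Check that the immunising peptide blocks that faint input band, too.

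If capture still fails, the aptamer may prefer the fixed or antigen-retrieved protein, or bind something else in sections. Try it on a blot of the lysate, and stain knockout or knockdown material before investing in more pull-downs.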